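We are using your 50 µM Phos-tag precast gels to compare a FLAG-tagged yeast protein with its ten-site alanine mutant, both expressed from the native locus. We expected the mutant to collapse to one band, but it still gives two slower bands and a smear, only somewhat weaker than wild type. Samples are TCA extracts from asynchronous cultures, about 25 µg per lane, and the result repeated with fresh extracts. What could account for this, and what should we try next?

The mutant is most likely still phosphorylated at other sites, although distorted migration can look similar. Treat both extracts with lambda phosphatase for 30 minutes at 30°C, with and without inhibitors, after exchanging them into phosphatase buffer with little SDS.

1. If the bands collapse only without inhibitors, phosphorylation remains. Confirm all ten substitutions by sequencing the final strain, if you haven't, since scattered sites can be lost during integration when a wild-type copy is present. Then map the remaining sites by mass spectrometry of the immunoprecipitated mutant, and compare G1 and nocodazole arrests to simplify the pattern.
2. If they persist only on Phos-tag gels, suspect residual TCA, salt or EDTA. Wash pellets twice with cold acetone, load about 10 µg, and omit prestained markers, which can distort lanes.
3. If they persist on ordinary gels too, consider ubiquitin or SUMO, and run an untagged strain to exclude FLAG antibody background.

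Soaking the gel in 10 mM EDTA before transfer makes band intensities more reliable.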